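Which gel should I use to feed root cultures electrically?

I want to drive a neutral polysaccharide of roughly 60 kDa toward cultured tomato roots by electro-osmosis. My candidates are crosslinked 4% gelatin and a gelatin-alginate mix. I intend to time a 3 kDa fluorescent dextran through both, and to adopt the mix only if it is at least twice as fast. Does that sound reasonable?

Your cargo has twenty times the mass of your dye. That matters in transglutaminase-crosslinked 2% gelatin, where 70 kDa dextran moves about half as fast as 3 kDa, and in 1.5% gelatin with 0.5% polyacrylate, where it moves about half again as fast. For that pair, a small dye can understate the blend's advantage about threefold. Results differ among labs, and your polymer and concentration are different, so take this as a reason to check your own gels.

Run neutral 3 and 70 kDa dextrans side by side in your root medium, with at least three channels per gel, and check both for leftover charge. Find the field by multiplying current by measured gel resistance and dividing by channel length. Time each front with the power on, then equally long with it off. Subtract the second velocity from the first and divide by the field to get apparent mobility.

Work out the mix-to-gelatin ratio separately for each size, and apply your twofold cutoff to the 70 kDa one.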